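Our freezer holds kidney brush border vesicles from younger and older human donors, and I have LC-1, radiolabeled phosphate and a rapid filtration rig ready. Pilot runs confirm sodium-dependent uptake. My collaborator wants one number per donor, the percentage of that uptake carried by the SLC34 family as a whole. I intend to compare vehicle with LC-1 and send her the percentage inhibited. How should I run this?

Establish first that LC-1 inhibition levels off in your vesicles, because any family activity left unblocked will lower your answer. Test 1 nM through 100 µM, beyond which it is insoluble. If there is no plateau, describe your percentages as minimum estimates.

Your two treatments are enough. Trouble comes when someone credits the LC-1 effect in human kidney to NaPi-IIa alone, although it also includes NaPi-IIb and NaPi-IIc. That question requires a selective compound such as BAY-767. Your collaborator wants the whole family, which is exactly what LC-1 inhibits.

Proceed with triplicate ten-second incubations at 25°C and pH 7.4, in NaCl and in KCl, holding DMSO at 1%. The difference between salts gives V for vehicle and P for LC-1. Send her 100 × (V − P)/V as total SLC34 activity, listed with donor age and sex. Around 70–80% is a loose expectation, as human data are sparse. Make sure the drug alters neither phosphate uptake in KCl nor sodium-driven leucine uptake.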